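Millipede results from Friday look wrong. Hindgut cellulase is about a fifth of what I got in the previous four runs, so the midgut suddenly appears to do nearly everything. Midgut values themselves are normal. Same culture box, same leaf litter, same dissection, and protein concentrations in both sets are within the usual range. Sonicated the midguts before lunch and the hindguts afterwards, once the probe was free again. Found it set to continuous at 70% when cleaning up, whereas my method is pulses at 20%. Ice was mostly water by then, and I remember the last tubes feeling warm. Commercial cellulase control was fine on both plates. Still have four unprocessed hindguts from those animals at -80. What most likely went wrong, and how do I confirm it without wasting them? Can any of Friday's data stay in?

You most likely cooked the hindgut extracts. Continuous sonication at 70% in melted ice heats small volumes quickly, and inactivated enzyme still registers in a protein assay. The commercial control only shows that the assay worked.

First, ask the other user when the setting changed, and plot Friday's activity against sonication order. A decline supports heating, although uniformly low values don't exclude it. Then confirm with one hindgut, preferably fresh from the culture box so you keep all four:

- Homogenize it by hand on ice and split it three ways, matching Friday's tube volume if possible.
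- Leave one portion unsonicated, pulse one at 20% in fresh ice slurry, and give one Friday's treatment, checking temperatures immediately.
- Assay them together. A large loss only in the last portion confirms the cause.

Then process the frozen four individually by your normal method, keeping them below about 10°C. If the harsh treatment does no harm, try just one first. A low result there would point to the animals or freezing.

Friday's midgut values can stay, since they were processed before the probe changed hands and match earlier runs. Exclude all the hindgut activities and the regional percentages, recording why, and don't apply a correction factor because damage will vary between tubes. The frozen four can supply replacement values, labeled as frozen tissue.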